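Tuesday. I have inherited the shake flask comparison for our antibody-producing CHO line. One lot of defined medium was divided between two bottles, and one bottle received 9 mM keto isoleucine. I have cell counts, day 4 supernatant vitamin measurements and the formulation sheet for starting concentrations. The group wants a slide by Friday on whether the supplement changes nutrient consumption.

I can't assume both bottles started with the listed riboflavin. Keto isoleucine near this dose may remove over half before cells arrive, although thiamine holds steady despite forming adducts. Subtracting supernatant from recipe would credit that loss to the cells. The evidence is only semi-quantitative, so I need my own numbers. I'll remake both media, assay riboflavin by standard addition and incubate cell-free flasks. Consumption is each medium's measured start, minus its end, minus cell-free loss. If the media differ, I'll restore riboflavin and repeat before attributing anything to the supplement.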